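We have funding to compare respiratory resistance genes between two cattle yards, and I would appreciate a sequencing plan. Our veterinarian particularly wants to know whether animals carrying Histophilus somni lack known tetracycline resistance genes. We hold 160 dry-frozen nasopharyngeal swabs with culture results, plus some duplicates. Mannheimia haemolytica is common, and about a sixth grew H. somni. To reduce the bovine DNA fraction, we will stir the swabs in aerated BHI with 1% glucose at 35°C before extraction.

Ordinarily one would harvest at the total 16S plateau, sequence, and score undetected genes as absent. That could make a yard look free of resistance genes simply because *H. somni* was barely sequenced. It can grow in your broth without extra CO₂ or supplements, but peaks around 14 hours, versus plateaus near 8 for *M. haemolytica* and 10 for 16S. Stopping early may forfeit most of its potential reads.

Settle the timing first, since these estimates are tentative. Incubate culture-positive and culture-negative duplicates singly in 14 mL, collecting 1 mL initially and at two-hour intervals from 8 to 16 or beyond. Follow each species by qPCR with constant DNA input, split the curves by culture result, and select the joint maximum in positives, checking that negatives stay lower.

After sequencing, calculate each species' coverage as assigned bases divided by genome size. Treat missing genes at only a few-fold coverage as unresolved. Validate species detection cutoffs on separate samples, and remember that a detected gene may belong to another organism in the broth.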